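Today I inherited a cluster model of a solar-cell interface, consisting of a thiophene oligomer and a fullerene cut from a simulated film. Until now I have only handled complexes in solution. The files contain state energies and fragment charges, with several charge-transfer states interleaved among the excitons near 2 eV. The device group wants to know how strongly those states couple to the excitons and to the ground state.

My first instinct is to treat the crowded excited states together and handle the distant ground state pairwise. But the two-state fragment charge difference expression has ΔE Δq₁₂ in its numerator. Mixing with excitons contaminates Δq₁₂, and a big gap magnifies the damage, in a film just as in solution. Recombination couplings could be inflated 30- to 100-fold, whereas separation couplings should rise or fall by no more than about threefold. Picking the purest charge-transfer states wouldn't make me safe either.

So the ground state goes in with everything else. I'll build Δq, the oligomer-minus-fullerene charge matrix, over it and every low-lying state, bright excitons included. Diagonalizing gives neutral vectors with eigenvalues near 0 and charge-transfer vectors near ±2. Next I'll rotate the Hamiltonian into that basis and rediagonalize each group separately. The elements connecting the groups are what the device group needs.

Not every lab finds this overestimate, so I'll test it on this cluster, extending the state list until recombination stops drifting and setting the pairwise values alongside.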